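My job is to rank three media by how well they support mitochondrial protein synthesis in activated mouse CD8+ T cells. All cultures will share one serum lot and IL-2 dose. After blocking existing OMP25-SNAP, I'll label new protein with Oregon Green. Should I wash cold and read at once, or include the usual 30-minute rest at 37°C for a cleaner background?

Either way I'm inferring a rate from a stock, and a stock depends on how long its members stay. Paired sister astrocytes remain common in mouse cortex after division has nearly ended, probably because some never separate, so counting pairs exaggerates proliferation.

My risk runs the other way. Autophagy removes labeled mitochondria, and any medium that favors fast-clearing cells would rank too low. I don't know whether ours differ in that respect.

I do know that nearly all these cells take up label, and that a subset loses it over 30 minutes to two hours of warmth. I'll therefore rank on the immediate reading, after three cold washes, adding more if tag-negative cells stay bright. For each medium I'll also chase aliquots at 37°C for two hours, with and without 20 nM bafilomycin A, and report that loss separately as turnover.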